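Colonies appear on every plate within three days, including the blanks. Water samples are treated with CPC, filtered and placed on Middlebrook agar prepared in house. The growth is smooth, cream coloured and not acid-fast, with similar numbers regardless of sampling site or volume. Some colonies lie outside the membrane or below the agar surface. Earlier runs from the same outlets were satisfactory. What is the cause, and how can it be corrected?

The agar is almost certainly being contaminated before it sets. Colonies below the surface must have been in the molten medium or the dish, and growth outside the membrane, on blanks and independent of volume also points away from the samples.

The likely sources, in order, are:

1. The OADC or another supplement is contaminated. These are added after autoclaving, so anything in them survives. Replace opened bottles, preferably with a new lot, filter-sterilise homemade additions at 0.2 µm, and refrigerate single-use aliquots.
2. Organisms are entering during cooling or pouring. Water baths and dispenser tubing are the usual routes. Clean the bath, dry and disinfect bottles before opening, autoclave the tubing, and pour into dishes from a new sleeve in a clean cabinet.
3. The base is not being sterilised. Check the cycle record and run a biological indicator in a comparable liquid load. Follow the manufacturer's cycle and use smaller volumes rather than extra heating, which damages the medium.

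To find the source, incubate unopened plates from the suspect batch alongside freshly hand-poured plates of base alone, base with old supplement and base with new supplement. Include a set through the dispenser, if one is used. Growth in the unopened plates within three to five days confirms a medium fault, and the others show which step introduces it. Also spread 0.1 mL of each supplement on blood agar and Gram stain a colony. Spore-forming rods raise suspicion of the autoclave, whereas yeasts, cocci or Gram-negative rods suggest later entry.

Discard the affected batch, invalidate its results and resample. For the replacement, cool the base to 50 to 55 °C, add prewarmed OADC to 10% by volume, and store the plates refrigerated in the dark. Before releasing any batch, incubate about 5% of the plates for five days and check that a control mycobacterium grows. Commercial plates will keep sampling going meanwhile, or if the source proves elusive.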